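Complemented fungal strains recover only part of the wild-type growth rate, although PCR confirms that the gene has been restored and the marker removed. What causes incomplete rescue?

Most often the restored gene is not expressed normally, which a PCR for its presence cannot show. A loxP or FRT scar in a promoter, UTR or short intron can reduce transcription, translation or splicing, while an ectopic copy may lack regulatory sequence. In a short intron, loxP can do harm even with the splice signals intact, possibly by forming a hairpin. Sequence the whole allele, including for coding errors, and compare transcript level and splicing with wild type. The fix is scarless restoration at the native locus. If a loxP must remain, it may be better tolerated just upstream of the start codon, though results vary, so check that allele against wild type too.

Next, consider the marker itself. Removing pyrG or a similar gene leaves an auxotroph that may grow slowly even when supplemented. Compare against a parent with the same marker and ku genotype, and try richer supplementation or restore prototrophy.

A second mutation acquired during transformation or counterselection is also common. Backcross if you can, or rebuild from an independent deletion strain, since sibling isolates share the same damage.

Finally, the culture may still contain mutant nuclei. Purify through two rounds of single spores and run a PCR specific for the mutant allele.

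Start by measuring growth of three independent complemented strains beside the mutant and matched parent, using equal inocula on one batch of medium. An equally slow parent implicates the background, a uniform shortfall suggests the construct or a shared mutation, and variation suggests mixed nuclei or individual damage. If the cause remains unclear, add an untouched wild-type copy. Full rescue then points to your restored allele.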